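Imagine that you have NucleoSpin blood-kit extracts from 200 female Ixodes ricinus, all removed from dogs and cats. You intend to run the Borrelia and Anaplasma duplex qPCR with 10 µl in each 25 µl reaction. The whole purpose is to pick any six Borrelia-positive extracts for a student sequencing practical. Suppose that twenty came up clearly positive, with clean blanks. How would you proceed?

Ordinarily we take the calls as they come, and the flaw is that such extracts can block amplification at 10 µl, so infected ticks pass as negative. That matters when you estimate prevalence. Labs get different results here, so for that job you would spike your own negatives, count failures per target, and retest all negatives at 2 µl if that cleared them. But look at our purpose. We need any six positives, and inhibition cannot manufacture a positive. Nothing depends on the remaining tubes. Choose six strong positives and prepare the practical.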